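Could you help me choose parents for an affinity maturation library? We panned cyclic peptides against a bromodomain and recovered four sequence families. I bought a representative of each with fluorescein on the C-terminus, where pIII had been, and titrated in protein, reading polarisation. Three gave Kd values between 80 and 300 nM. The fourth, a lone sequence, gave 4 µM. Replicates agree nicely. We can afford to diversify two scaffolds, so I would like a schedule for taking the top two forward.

Put one check ahead of library construction, because your ranking describes four dye conjugates. An end that tolerated pIII may not tolerate fluorescein, which could clash with the bromodomain or distort the ring. A nanomolar binder can then look micromolar, with excellent replicates.

First, order all four peptides unlabelled, including the lone sequence. If funds allow, add N-terminally labelled versions with short spacers. A gap between label positions well beyond replicate scatter suggests interference.

Second, measure the unlabelled peptides by surface plasmon resonance (SPR). Alternatively, compete them against an existing tracer, with enough protein to bind 50–80% of it. Fit the full competitive equilibrium using that tracer's own Kd, since the simple IC50 correction neglects depletion. Turn to SPR if values bunch near the protein concentration, or if a peptide fails to compete and might bind elsewhere.

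Third, choose the two parents by unlabelled affinity. How often dyes mislead is uncertain, and phage avidity does rescue poor binders, so discard the fourth if it remains weak without its label.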